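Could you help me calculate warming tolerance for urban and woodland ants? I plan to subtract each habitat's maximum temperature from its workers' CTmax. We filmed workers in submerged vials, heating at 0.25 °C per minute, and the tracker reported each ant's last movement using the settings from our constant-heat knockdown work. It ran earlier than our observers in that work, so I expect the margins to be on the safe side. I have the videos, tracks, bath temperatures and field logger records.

A last-movement endpoint can be set by a single false detection after coma, however many real twitches were missed before it. Your early knockdown times probably reflect missed twitches, but a long recording in warming water may contain bubbles, debris and flicker that exceed a static threshold. Your CTmax is therefore more likely too high, which would make the ants look safer than they are.

The error equals ramp rate times timing error. An endpoint eight minutes late adds 2 °C to both CTmax and warming tolerance. The evidence for this bias is narrow and its cause is inferred, so measure it on your rig before calculating margins.

1. Run dead ants or empty vials through the entire ramp and see whether noise rises with temperature. Set a threshold from these recordings, separately for each species.
2. Sum activity in bins of about 15 seconds, subtract the threshold, and set negative values to zero. The last positive bin is the provisional endpoint.
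3. Plot activity against measured temperature. Expect a peak and then a collapse, and watch the video wherever an endpoint falls well after it. Check tight clusters too, since they may mark a shared artifact or the end of filming.
4. Score a subset from each habitat by eye on the ramp videos. This is the most important check. Calculate automated minus manual CTmax, and test for a method effect and a method-by-habitat interaction.
5. Score the last crossing of the vial's midline, with observer and software both using the body centre. Report how many ants never cross.
6. Compare total distance moved. Like crossings, it can reveal differences that last movement misses.

Then subtract habitat maxima from the validated CTmax values. If the methods still disagree, use manual scores for the margins. Rankings of CTmax often survive scoring bias, but your calculation needs the absolute temperature.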